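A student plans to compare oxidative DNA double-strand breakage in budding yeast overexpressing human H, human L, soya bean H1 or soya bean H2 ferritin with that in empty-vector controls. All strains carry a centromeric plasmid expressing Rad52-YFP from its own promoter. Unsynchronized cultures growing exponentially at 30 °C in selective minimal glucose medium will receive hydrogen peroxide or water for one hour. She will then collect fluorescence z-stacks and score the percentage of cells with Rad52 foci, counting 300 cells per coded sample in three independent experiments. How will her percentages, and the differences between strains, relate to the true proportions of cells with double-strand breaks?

The obvious reading is that Rad52 gathers at double-strand breaks, so the percentage of cells with foci estimates the percentage with breaks, and a lower value in a ferritin strain means protection.

However, a focus requires a cell to resect the break and assemble recombination machinery, which happens mainly in S and G2/M. G1 cells rarely form Rad52 foci even when their DNA is broken. This would matter little if they were scarce, but roughly a third or more of an exponential culture in minimal medium is unbudded. Many will not move into S phase during treatment, because an hour is less than one cycle and peroxide itself delays the cycle.

As an illustration, if 50% of cells have breaks and only 60% can form foci, she will score about 30%. A ferritin that halves breakage to 25% will give 15%. The twofold ratio survives, but a true difference of 25 points appears as 15. Even the ratio survives only if the strains have similar cell-cycle distributions, and ferritin overexpression could change growth or the response to peroxide. A strain with more G1 cells would look protected without having fewer breaks. Coding samples and counting more cells cannot remove this bias. Foci also form at replication-associated lesions without a double-strand break, and the water controls account only for the spontaneous ones.

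She should take a transmitted-light image with each stack, record bud status, and report foci among budded cells alongside the budded fraction for every strain and treatment. Pulsed-field gel electrophoresis would give an independent check on breakage if damage is extensive enough.

The simple reading therefore fails. Her percentages measure cells engaged in recombination and miss breaks in G1, so they will tend to understate both the proportion of damaged cells and the absolute differences between strains, while any cell-cycle shift could mimic or mask protection.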